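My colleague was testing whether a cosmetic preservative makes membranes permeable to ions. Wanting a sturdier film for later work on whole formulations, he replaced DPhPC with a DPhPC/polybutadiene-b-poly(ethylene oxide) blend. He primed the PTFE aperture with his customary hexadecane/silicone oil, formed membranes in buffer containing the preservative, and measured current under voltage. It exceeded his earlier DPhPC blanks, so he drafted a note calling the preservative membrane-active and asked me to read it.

Baseline current depends on how well the membrane and its supporting oil suit each other. Pure DPhPC seals on hexadecane with or without silicone oil, but this kind of hybrid is reported to leak when silicone is included. His blanks therefore cannot stand in for the blend, and the extra current might have appeared with no preservative at all.

I recommended starting over with a film and chamber free of silicone, since re-forming membranes would retain the old oil. He should prime with 4% v/v hexadecane in pentane, allow two minutes of evaporation, and form the hybrid in plain buffer. After five to ten minutes, he should verify thinning by capacitance and look for [I(V) − I(0)]/V below about 0.1 nS. Only then should he add preservative, judging any rise against that membrane's own baseline and a vehicle control.

Support for the oil effect is limited to one copolymer and buffer. To learn whether it explains his first recordings, he should measure several preservative-free membranes of each composition on each oil.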